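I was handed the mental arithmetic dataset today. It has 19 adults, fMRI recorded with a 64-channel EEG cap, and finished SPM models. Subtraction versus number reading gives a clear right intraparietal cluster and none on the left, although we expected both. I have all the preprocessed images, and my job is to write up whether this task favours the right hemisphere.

I am assuming the left side was analysed, and I need to verify that first. EEG hardware, probably the cabling, can dim cortex below SPM's cutoff of 80% of global mean intensity. Losing it in one person loses it for the group. Averaging the existing contrasts won't help, because excluded voxels have no estimates.

So I'll put all 19 masks and the group mask over the anatomy, count intraparietal coverage, and see whether any gaps match dark areas along the cable path in the mean images.

If signal survives there, I'll take each normalised, smoothed mean, M, average across people to get G, multiply each person's smoothed volumes by G / M while avoiding near-zero M, and refit both levels. Shared dimming would persist and call for a lower cutoff with an explicit brain mask.

This correction has little validation, so I'll recheck the masks and regress the estimates on 1 − M / G. It cannot improve temporal signal-to-noise ratio, which I'll compare between sides before testing left against right with matched coverage. Unrecoverable cortex gets reported as not assessable.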